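A hasty reader of a reporter assay might declare a mutant of the transcription factor EWS/FLI inactive because it scarcely drives an isolated DNA repeat. The same mutant can drive the full natural promoter well, possibly because other factors there assist it. A negative from a stripped-down target may say more about what was left out than about the protein under test.

Users of our binding service should recognise this in the following kind of request.

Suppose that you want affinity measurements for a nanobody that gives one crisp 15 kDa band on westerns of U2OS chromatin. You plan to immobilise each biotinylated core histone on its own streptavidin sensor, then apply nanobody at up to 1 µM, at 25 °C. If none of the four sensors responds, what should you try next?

Each sensor would carry one member of a complex. When fellow members contribute part of the binding surface, or fold it, the member alone shows little affinity. Your sensor is the counterpart of the bare repeat, and chromatin that of the whole promoter. Flat traces might lead you to abandon a good nanobody, or spend weeks changing the attachment chemistry.

The western is less of a single-protein test than it appears. A nanobody can produce one band while binding exclusively to the H2A–H2B dimer, probably because the two migrate together and reassociate on the membrane.

Return to the gel conditions that gave your band. Probe the four individual histones alongside H2A plus H2B, H3 plus H4, and all four, at 0.5–1 µg each. If only a pair reacts, incubate strips of each subunit with partner or buffer, wash and probe. Then confirm by ELISA, using a conventional histone antibody to show that unreactive subunits are on the plate. If these agree, bring us the assembled pair for the sensors.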